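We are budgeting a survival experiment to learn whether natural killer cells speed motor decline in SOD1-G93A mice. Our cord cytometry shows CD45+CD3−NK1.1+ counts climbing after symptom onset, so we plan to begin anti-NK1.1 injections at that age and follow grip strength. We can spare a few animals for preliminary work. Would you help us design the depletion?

A quick experiment could credit NK cells with an effect that belongs to myeloid cells. At symptomatic stages, microglia and CD45-high F4/80+ cells in this model can bear NK1.1 themselves, and microglial induction of its gene, Klrb1c, argues against mere antibody sticking. Your climbing counts therefore show neither NK nor innate lymphoid recruitment yet, and your antibody may have several targets.

Spend the spare animals on identifying those targets. Divide live cells by CD45 and CX3CR1 into microglia, macrophages and candidate lymphocytes, and remove F4/80+ cells from the last group. Within it, require CD3−NK1.1+NKp46+CD49b+ for an NK call. For every compartment, multiply total cells by the fraction above its own NK1.1 background, then compare with littermates. Assay Klrb1c in sorted myeloid cells too, because published findings conflict and your colony may differ.

Time the injections to that rise only if it survives myeloid exclusion. After dosing, recount every compartment, including CD3+NK1.1+ presumptive NKT cells. Describe any benefit as an effect of anti-NK1.1 treatment until an independent approach implicates NK cells.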